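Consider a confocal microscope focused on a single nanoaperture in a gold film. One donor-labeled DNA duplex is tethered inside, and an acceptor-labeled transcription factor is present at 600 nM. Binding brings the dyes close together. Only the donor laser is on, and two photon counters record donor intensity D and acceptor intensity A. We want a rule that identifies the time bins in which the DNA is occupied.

Protein stuck to the aperture adds stray acceptor signal S. Unbound DNA, with donor intensity D0, therefore shows efficiency S/(S + D0), which can pass for binding.

Now consider D − D0. Sticking leaves it near zero, whereas energy transfer makes it strongly negative. Squaring it and multiplying by A demands both a donor change and acceptor emission:

M = A × (D − D0)².

Exclude donor blinks and bleaching, take D0 as each trace's upper-plateau median, and threshold M above that trace's baseline noise. Error rates are unmeasured, so confirm that events show opposing steps.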